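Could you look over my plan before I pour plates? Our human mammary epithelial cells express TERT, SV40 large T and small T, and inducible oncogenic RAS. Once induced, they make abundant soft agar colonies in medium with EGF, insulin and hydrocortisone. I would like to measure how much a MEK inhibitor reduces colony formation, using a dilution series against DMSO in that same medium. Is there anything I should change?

You can keep your medium. Abundant control colonies are a concern when you are testing p53 loss against p53-intact cells, because continuous EGF, insulin and hydrocortisone can let those controls grow and conceal the difference. Leaving the supplements out for the first three days can help there. Your cells express large T, which binds and inactivates p53, so there is no intact p53 restraint to uncover. Strong growth in DMSO is the baseline you need.

Plate equal cell numbers in 0.35% agar over a 0.6% base, using complete medium and inducer throughout. Include the intended inhibitor concentration in both layers and the overlay so that the agar does not dilute it, and match DMSO across wells. Add uninduced wells to show how much growth depends on RAS.

Refresh the medium, inducer and drug every two to three days. At about three weeks, count colonies above a fixed size and express each dose relative to DMSO. Repeat with independent cultures, and check adherent viability to see whether any reduction reflects general toxicity.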